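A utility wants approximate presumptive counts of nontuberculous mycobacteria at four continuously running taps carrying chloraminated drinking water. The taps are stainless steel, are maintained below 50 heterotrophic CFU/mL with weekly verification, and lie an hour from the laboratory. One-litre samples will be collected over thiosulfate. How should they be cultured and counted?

Continued killing by chloramine in the bottle can be dismissed, because thiosulfate neutralises it. A subtler issue is that selective culture credits all growth to the target, and so reads high whenever much else gets through.

For other organisms to dominate, enough must be present to leave many survivors after decontamination. Stagnant first draws carrying thousands of heterotrophs per millilitre can meet that condition, and then fewer than one isolate in ten may be mycobacterial. These taps stay below 50. That is well within the low-background range where the ordinary method works, and where identifying colonies usually changes the count little.

The utility should treat the samples with 0.04% cetylpyridinium chloride for 30 minutes and plate on antibiotic-free Middlebrook agar. It should aim for 1–300 colonies per plate and report presumptive CFU/L as usual.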